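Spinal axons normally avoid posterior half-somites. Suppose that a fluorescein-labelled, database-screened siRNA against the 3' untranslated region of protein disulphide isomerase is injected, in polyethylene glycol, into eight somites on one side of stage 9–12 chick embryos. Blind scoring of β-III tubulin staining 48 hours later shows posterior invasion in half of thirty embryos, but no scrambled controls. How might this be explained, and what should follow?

Posterior half-somites exclude axons by repelling their growth cones, so invasion suggests that your siRNA has weakened that barrier. PDI could contribute directly at the cell surface or help fold another repellent in the endoplasmic reticulum. An effect in half the embryos is reasonable for uneven delivery, and the clean scrambled group argues against injury or polyethylene glycol as the cause.

Partial sequence matches could silence another gene, which neither database screening nor a scrambled sequence fully excludes. However, that accidental target would have to be suppressed enough to disrupt this particular barrier. This is less likely than the intended knockdown, and your untranslated-region target makes it easy to test by rescue.

PDI loss might also damage the sclerotome or alter its polarity. Polarity is established before somites form, so reversal is unlikely, and damage sufficient to admit axons should be apparent in tissue structure or posterior markers.

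I would read this as evidence that PDI is needed for normal repulsion by posterior half-somites. Next, co-deliver the siRNA with a PDI coding sequence lacking the targeted region, which I expect to restore segmental outgrowth. Confirm protein loss in fluorescein-positive somites, and check that Uncx4.1 expression and sclerotome structure are preserved. Then apply a function-blocking antibody or membrane-impermeant PDI inhibitor, testing both axon paths in embryos and growth cone collapse by somite extracts. Loss of repulsion would support an extracellular role for PDI over an indirect folding defect.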